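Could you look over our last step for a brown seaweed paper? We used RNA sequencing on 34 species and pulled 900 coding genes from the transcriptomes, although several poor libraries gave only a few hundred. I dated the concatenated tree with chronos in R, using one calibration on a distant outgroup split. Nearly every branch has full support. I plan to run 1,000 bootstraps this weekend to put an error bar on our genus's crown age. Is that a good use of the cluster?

Spend the weekend dating differently processed matrices. Your age follows crown depth divided by calibrated node depth, and outgroup alignment or sparse libraries can shift that ratio by tens of percent despite full support. Extra bootstraps would all share those influences.

Make nucleotide and codon-aware alignments, then require 15%, 50% and 80% of genes per library, preserving the species defining both nodes. For each combination, refit branch lengths, cross-validate smoothing and date bootstraps with the calibration unchanged. Publish the overall spread as a sensitivity range. Existing evidence is too limited to predict how far seaweed dates will move.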